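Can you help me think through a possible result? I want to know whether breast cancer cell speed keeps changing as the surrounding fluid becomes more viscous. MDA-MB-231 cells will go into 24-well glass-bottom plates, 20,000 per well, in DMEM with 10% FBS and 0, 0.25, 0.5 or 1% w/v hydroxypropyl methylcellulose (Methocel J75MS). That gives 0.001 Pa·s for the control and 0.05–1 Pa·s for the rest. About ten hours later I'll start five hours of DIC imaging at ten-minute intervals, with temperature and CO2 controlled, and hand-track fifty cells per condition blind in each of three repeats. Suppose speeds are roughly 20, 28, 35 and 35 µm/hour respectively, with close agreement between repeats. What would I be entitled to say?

I want to know what the polymer does besides thicken the medium. It adds solute, so I first consider osmolarity. However, 1% is 10 g/l, and with a molecular mass of roughly 100,000 or more, that is about 0.1 mM at most. Even allowing for nonideal behaviour and residual salts, I would expect no more than a few milliosmoles against roughly 300 in the medium. A change in speed this large would plausibly need tens, so I dismiss that explanation, provided the medium wasn't diluted with an aqueous stock.

The polymer could also adsorb to glass or crowd serum proteins, changing attachment. But serum supplies abundant adhesive protein, and this neutral polymer interacts weakly with cells. I have no particular reason to think such effects dominate, although a chemically different thickener at matched viscosity would strengthen the attribution.

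Then I consider whether the imaging and tracking could manufacture a plateau. At 35 µm/hour, a cell moves about 6 µm between frames, which is easy to follow and nowhere near a tracking ceiling. Clicking error adds some path length, especially for slow cells, so it would slightly compress the rise rather than make two clearly different fast speeds identical. Ten hours of prior exposure also makes an initial handling transient unlikely.

I would say that speed rises with viscosity and then levels off over the range tested. It increases by about 40% at 0.25% polymer and 75% at 0.5%, with no detectable further gain at 1%, despite the higher viscosity of about 1 Pa·s. I would give the confidence interval for the difference between the top two conditions across repeats. The claim applies to these cells on glass after 10–15 hours in this polymer, and it doesn't locate the plateau's onset precisely or predict behaviour above 1 Pa·s.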